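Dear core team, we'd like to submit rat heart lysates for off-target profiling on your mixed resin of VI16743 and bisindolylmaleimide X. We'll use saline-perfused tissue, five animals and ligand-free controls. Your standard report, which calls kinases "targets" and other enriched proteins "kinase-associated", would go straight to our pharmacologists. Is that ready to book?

Blood proteins often spoil heart samples, but your perfusion should keep them down. We would hold the booking over the report, which lets a protein's class stand in for evidence of what it binds. Compounds can occupy pockets in other families, so that shortcut conceals exactly the surprises an off-target survey seeks. Your pharmacologists could see Brd4 beside Cdk9, assume it was towed in, and overlook a possible bromodomain activity.

Both ligands, like other chemically distinct kinase inhibitors, enrich BRD2, BRD3 and BRD4 together, bisindolylmaleimide X more weakly. They probably bind the bromodomains. We suspect the same in rat heart, but it needs checking.

Please ask for the three to be reported as putative direct binders if they are jointly enriched, even with Cdk9 present and no apparent acetyl-lysine mimic in either compound. Also send enough lysate for separate dose series of free ligands, a BET inhibitor and a selective CDK9 inhibitor. We would support a direct call if the BET inhibitor releases them while displacement of Cdk9 leaves them bound.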